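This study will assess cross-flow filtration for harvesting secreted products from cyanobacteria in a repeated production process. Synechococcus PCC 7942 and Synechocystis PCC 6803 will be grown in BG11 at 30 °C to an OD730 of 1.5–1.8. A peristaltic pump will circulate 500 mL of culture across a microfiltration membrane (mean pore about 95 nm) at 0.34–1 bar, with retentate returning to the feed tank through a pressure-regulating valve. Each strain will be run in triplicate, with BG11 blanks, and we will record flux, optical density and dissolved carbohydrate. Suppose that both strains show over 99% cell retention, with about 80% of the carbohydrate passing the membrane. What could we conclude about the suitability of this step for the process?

We could conclude that the step separates cells from most dissolved carbohydrate, but its suitability for repeated production would remain untested. That requires the retained cells to keep growing and secreting, and optical density counts dead cells too. Recirculation sends them through the pump and pressure valve many times, so injury is plausible, and leakage could even contribute to the filtrate carbohydrate.

We will therefore compare retentate with unfiltered culture by colony counts, then by regrowth and carbohydrate production in fresh BG11 at matched starting density. We will judge the step suitable for each strain only if growth, productivity and flux hold up over several harvest cycles.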